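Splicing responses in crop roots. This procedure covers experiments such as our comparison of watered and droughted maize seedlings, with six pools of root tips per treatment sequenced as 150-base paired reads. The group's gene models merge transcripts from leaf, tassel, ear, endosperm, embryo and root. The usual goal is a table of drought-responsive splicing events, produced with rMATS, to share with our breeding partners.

The merged models give rMATS templates for isoforms that roots do not express. These can substantially enlarge the significant list, adding genuine responses along with structures absent from the roots. Lowering the P threshold will not clear all of the latter, because the test never asks whether both paths exist.

1. Align once and use those files throughout. Annotation influences mapping, and you first want to isolate its effect on event calling.
2. Run rMATS with the merged models, then with only the isoforms supported in watered or droughted roots. Be generous about support, since removing real isoforms costs real events.
3. Compare the outputs by genomic position, treating events with reversed path labels as the same. Event IDs do not carry over between runs. Flag the calls exclusive to the merged models, but do not delete them, as some will be true.
4. Give most of your effort to checking the two paths of each significant event. Accept a path if it fits, in its entirety, a transcript seen in root long reads or other independent root evidence. Failing that, demand split reads at every junction that defines it. For exon inclusion, inspect the entering and leaving junctions individually, because one busy junction can supply the whole inclusion total.
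5. Combine the treatments for this check. A form made only under drought is just what you hope to find, and it would fail in watered roots alone.
6. Report unsupported calls as a fraction of all significant calls for each run, using minimums of, for example, one, three and ten reads per junction. The filter is unvalidated, and the size of the problem in maize must be measured.
7. Test the events that the breeders will rely on by RT-PCR, which gives evidence independent of the gene models. Send the table with each path's support listed.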